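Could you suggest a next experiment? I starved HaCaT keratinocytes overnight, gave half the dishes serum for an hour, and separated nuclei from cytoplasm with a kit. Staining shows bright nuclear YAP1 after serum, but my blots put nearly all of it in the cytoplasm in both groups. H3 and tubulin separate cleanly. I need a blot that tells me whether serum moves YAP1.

Your kit is a sensible first choice for localization, but this mismatch suggests YAP1 escaped during extraction. H3 would stay behind regardless. I would crosslink the intact cells with cleavable DSP, which holds YAP1 on chromatin while guanidine strips most background protein.

Treat each rinsed 10 cm dish with 6 mL of fresh 1 mM DSP in PBS for 30 minutes at room temperature. Quench for 15 minutes with 180 µL of 1 M Tris pH 8.0, then rinse. Lyse in reductant-free detergent buffer containing 6 M guanidine hydrochloride, protease inhibitors and RNase. Pellet at 15,000 × g for 10 minutes at 4°C and wash five times with PBS. Sonicate in LDS buffer with DTT, then heat at 70°C for 10 minutes.

Blot equal cell equivalents, confirming that actin is depleted. Some labs see little leakage, and nobody knows why, so include dishes without DSP. A serum response that appears only with crosslinking and matches your staining points to an extraction artifact, although pelleting alone cannot prove chromatin binding.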